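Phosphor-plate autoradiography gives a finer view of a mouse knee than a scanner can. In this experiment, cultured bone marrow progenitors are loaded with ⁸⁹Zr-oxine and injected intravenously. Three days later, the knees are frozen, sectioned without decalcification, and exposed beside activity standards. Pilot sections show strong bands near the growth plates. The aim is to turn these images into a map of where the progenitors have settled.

Each pixel records S = L + D, where L is cell-associated label and D is deposited metal. If dying cells release zirconium at rate r(t), and a fraction f lodges at that spot, then D = f × ∫r(t)dt after decay correction. Growing bone captures zirconium avidly, so bands can form without any progenitors.

Killed-cell controls display D but leave it in the experimental sections. Since deposits are hard to remove, we must lower f throughout the integral. Give deferoxamine, 50 mg/kg intramuscularly, 30 minutes before the cells and three times daily until collection, so that loose zirconium is excreted. For ⁶⁸Ga, deferiprone is preferable.

This should preserve L. Confirm that by comparing live-cell retention in chelator and buffer, with lysed cells as a release control. Unchelated recipients then estimate the D removed, while free isotope with and without drug shows the incomplete clearance.

Map the treated knees, and count marrow and bone separately from the opposite leg, since validation in tissue is limited. Even L may include engulfed debris.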